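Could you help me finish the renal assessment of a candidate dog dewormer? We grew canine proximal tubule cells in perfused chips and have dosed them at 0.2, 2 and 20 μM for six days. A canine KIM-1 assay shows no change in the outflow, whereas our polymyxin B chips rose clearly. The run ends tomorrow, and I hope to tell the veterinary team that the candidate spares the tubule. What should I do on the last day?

Spend tomorrow counting dead cells. Polymyxin cannot vouch for your dewormer, because some compounds kill without increasing KIM-1 release, even at tenfold higher doses. That evidence is sparse and comes from human cells, so test yours directly.

Perfuse all groups with calcein AM, ethidium homodimer-1 and Hoechst 33342. Score at least three random fields per tubule, calculating each chip's viability as 100 × (nuclei − dead cells) / nuclei. Send inlet medium, outflow and lysates for LC–MS/MS of drug and metabolites. Tell the team "no detectable injury" only if viability matches vehicle and the drug reached the cells.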